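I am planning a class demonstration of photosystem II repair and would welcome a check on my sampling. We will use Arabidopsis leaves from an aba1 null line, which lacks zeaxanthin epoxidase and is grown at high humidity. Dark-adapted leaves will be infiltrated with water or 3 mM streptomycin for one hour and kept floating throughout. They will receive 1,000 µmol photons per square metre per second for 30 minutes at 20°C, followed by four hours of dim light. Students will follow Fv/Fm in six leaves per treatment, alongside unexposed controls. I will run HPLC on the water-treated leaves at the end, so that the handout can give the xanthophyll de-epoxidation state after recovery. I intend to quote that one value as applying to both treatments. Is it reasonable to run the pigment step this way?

Your shared value depends on whether streptomycin could leave the two sets of leaves with different xanthophyll compositions. In wild-type leaves it could. Blocking chloroplast translation prevents replacement of damaged D1 protein, which alters electron transport and lumen acidification, and sustained photoinhibition tends to go with slower conversion of zeaxanthin back to violaxanthin. After four hours of recovery, the water-treated leaves could then be a poor guide to the others.

Your line removes that possibility. Zeaxanthin epoxidase makes antheraxanthin and violaxanthin in the first place, so a null mutant enters the experiment with essentially the whole pool as zeaxanthin. Strong light has virtually nothing to de-epoxidise, and there is no enzyme to reverse the process in dim light. The de-epoxidation state should be close to one before exposure, after exposure and after recovery, with or without streptomycin.

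The more damaged leaves might lose some pigment through oxidation. That would matter if you quoted zeaxanthin per leaf area, but a smaller pool consisting of zeaxanthin still gives the same ratio. A leaky allele would weaken the argument, but yours is a null, and your planned HPLC would reveal appreciable violaxanthin anyway. The mutant's shortage of abscisic acid makes it wilt easily, which humid growth and continuous floating should control, and water stress could not supply the missing epoxides in any case.

None of this prevents the Fv/Fm curves from separating. Zeaxanthin may influence their absolute values, but both treatments have it, and your unexposed controls will show whether the antibiotic or infiltration lowers Fv/Fm without strong light. Slower recovery with streptomycin can therefore reasonably be attributed to impaired repair.

Yes, run the pigment step as you propose. I am confident that a second set of extractions would give you the same number. In the handout, say that it was measured in water-treated leaves and applies to both because the mutation fixes it near one, so students do not mistake it for a response to the light treatment.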